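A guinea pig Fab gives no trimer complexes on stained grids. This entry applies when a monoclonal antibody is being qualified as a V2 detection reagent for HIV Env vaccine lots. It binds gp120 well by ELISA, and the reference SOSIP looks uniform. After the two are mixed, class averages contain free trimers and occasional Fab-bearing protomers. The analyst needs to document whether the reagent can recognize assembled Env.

Most people first add more Fab or switch to a more rigid trimer. Neither is likely to help if adjacent protomers cover the epitope. Nor do bound protomers prove that the reagent splits Env. It may recognize the occluded-open form, which stays trimeric while its subunits turn outward.

Consult the antibody's neutralization profile. If losing N156 improves potency, proceed as follows.

1. Obtain an N156Q version of the trimer with N160 and all other stabilization intact. Removing this glycan relaxes the apex and can make complexes easy to find.
2. Assay PGT145 binding before affinity purification, since some substitutions at N156 impair it and raise the share of non-native particles. For a weak binder that 2G12 recognizes, consider 2G12 capture. Finish with size exclusion.
3. Verify by EM that the Fab-free preparation contains intact trimers.
4. Incubate mutant and parent separately with Fab overnight at 22°C, then fix, stain and compare.

This remedy has limited support, all from macaque Fabs, and may require another Env strain. It is unsuitable for canonical apex broadly neutralizing antibodies, which favor closed Env.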